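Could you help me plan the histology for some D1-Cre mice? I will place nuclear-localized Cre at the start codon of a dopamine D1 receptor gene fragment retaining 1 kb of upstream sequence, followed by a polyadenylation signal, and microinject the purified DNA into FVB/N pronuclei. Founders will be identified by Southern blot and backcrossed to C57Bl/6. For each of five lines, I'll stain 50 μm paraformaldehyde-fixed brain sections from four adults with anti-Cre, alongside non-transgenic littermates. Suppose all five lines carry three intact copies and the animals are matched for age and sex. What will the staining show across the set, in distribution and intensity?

Matching copy number, age and sex removes some variation, but each founder will carry the transgene at a different genomic site. Would that matter? It might matter little with a large BAC containing the gene's distant regulatory elements. Your construct has only 1 kb of upstream sequence and no insulators, so nearby enhancers and chromatin can readily redirect or silence it. Three intact copies offer no protection, since they usually sit together at one site.

The four adults within a line share that site and should broadly resemble one another, although silencing can make staining patchy. Non-transgenic littermates should show only background. Score each line separately, and compare Cre with Drd1 in situ hybridization before calling any line D1-specific.

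Expect the five lines to differ in both distribution and intensity of nuclear Cre. Some may label part of the D1 population in the striatum and nucleus accumbens, some may label cells outside it, and some may show little or nothing. You cannot predict which line will do what, and possibly none will reproduce the full D1 pattern.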